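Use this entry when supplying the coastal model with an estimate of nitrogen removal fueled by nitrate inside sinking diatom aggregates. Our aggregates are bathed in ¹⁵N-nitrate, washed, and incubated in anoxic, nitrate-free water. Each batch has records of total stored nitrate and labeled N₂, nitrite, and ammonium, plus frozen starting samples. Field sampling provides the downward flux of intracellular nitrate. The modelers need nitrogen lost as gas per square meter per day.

1. Determine the labeled fraction of the store before scaling anything. Measure ¹⁵N-nitrate and total nitrate in freeze-thaw extracts of three or more starting samples, corrected for adhering water, and call the ratio f. Aggregates retain their earlier nitrate, so using the tracer's purity can understate removal two- to threefold.

2. Obtain the gas yield as the rise in (excess ²⁹N₂ + 2 × excess ³⁰N₂) divided by (f × stored nitrate used). This includes the unlabeled nitrogen that followed the same route.

3. Correct ammonium and nitrite likewise and total the yields. A sum significantly above 100% signals an error, while an uncorrected shortfall could enter the model as fictitious export.

4. Verify that the aggregates took up no outside nitrate, or track f over time, because a changing fraction biases the yield.

5. Multiply the gas yield by the intracellular nitrate flux and the share of that store consumed under anoxia. Propagate the error in f, since removal scales with its reciprocal.

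6. Where f cannot be recovered, supply a minimum and scenarios for several fractions, so that the modelers see the uncertainty.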